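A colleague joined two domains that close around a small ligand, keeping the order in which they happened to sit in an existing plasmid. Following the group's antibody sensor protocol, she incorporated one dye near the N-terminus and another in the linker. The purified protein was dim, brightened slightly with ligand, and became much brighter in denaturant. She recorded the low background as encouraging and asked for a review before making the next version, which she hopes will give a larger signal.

Most people would try darkening the unbound sensor further, with more tryptophans or another dye. Yet the bright denatured sample shows that plenty of quenching already exists. Binding releases very little of it, and the two dyes may be quenching each other in both states.

She should first remove the linker dye, even if yield is no concern. Next she should count each domain's tryptophans, check their accessibility, and place the richer domain directly after the remaining N-terminal dye and a spacer of about eight flexible residues. Quenching needs close contact, so the plasmid's order should not decide this.

She should then read equal sensor concentrations with solvent alone (F0), with saturating ligand (Fsat), and in 7 M guanidine hydrochloride with 100 mM DTT (Fden). Fden/F0 estimates the ceiling, while (Fsat − F0)/(Fden − F0) gives the fraction released. The version to keep has the larger Fsat/F0, even if its background is higher. Support for this layout comes from a single domain pair, so she should run her original alongside it.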